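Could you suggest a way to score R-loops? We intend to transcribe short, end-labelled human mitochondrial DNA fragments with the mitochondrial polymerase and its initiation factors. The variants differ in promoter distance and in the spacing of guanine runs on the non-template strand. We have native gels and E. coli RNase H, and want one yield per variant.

You want a single total from what may be several structures. If the scoring rule recognises only some, the total will be low and still look reasonable. Genome annotators get just such totals when their repeat software finds scattered elements but passes over long tandem arrays.

Scoring by RNase H sensitivity could pass over R-loops whose displaced strand forms a stable G-quadruplex, making your tightly spaced variants seem poor producers. In T7 reactions, these can partly outlast mild digestion, especially with short loops. The evidence is inconsistent across labs, so treat it as a possibility in yours.

I would sum the R-loop bands in undigested lanes and divide by total DNA label. Look for two, and assign them by substitution, provided your polymerase still transcribes: ITP should eliminate both, and 7-deaza-GTP only the slower. Run untranscribed, quadruplex-folded DNA alongside, and check digestion time courses at 25 and 37 °C. If the controls conflict, test the surviving band for labelled RNA.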